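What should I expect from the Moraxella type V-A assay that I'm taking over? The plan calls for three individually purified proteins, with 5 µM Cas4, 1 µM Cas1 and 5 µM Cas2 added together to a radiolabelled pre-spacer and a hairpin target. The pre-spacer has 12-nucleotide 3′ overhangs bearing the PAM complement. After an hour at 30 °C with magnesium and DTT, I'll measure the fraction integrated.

The final band depends on two jobs done in succession, yet the machinery for both arrives at the same moment. Proteins that cooperate in a cell can get in each other's way when reassembled in a tube. If the later one holds up the earlier, an endpoint measurement reads zero however competent each is.

The earlier job here is Cas4's trimming, and the possible obstacle is Cas1. I can't deduce which way their interaction goes. Cas1 activates Cas4 in some type I systems, whereas it silences separately purified Cas4 from Francisella type V-A, perhaps by binding the enzyme or hiding its substrate. That closer example makes me suspect an empty product lane, though the evidence comes from just one system. I mustn't take a blank to mean that Moraxella needs an additional factor.

I'll therefore add a reaction in which Cas4 goes first. About 10 nM pre-spacer will get 5 µM Cas4 for 30 minutes at 18 °C, adjusted by a time course to preserve shortened DNA. Cas1, Cas2 and target will follow for 30 minutes at 30 °C. If Cas1 inhibits here too, only the staged tube should give product, and a cleavage assay should show Cas4 cutting alone but failing with Cas1. In that case I'll adopt Cas4 pretreatment.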